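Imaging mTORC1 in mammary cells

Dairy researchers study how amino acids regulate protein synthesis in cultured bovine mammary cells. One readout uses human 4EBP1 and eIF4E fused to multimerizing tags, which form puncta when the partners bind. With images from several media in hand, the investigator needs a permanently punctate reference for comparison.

Build the reference by replacing every 4EBP1 serine and threonine with alanine. Alanine replacement of the RAIP docking motif also works, but is less thoroughly tested. The familiar T37A/T46A/S65A/T70A mutant gains further puncta when mTORC1 is blocked, probably through additional sites, so it provides neither a maximum nor a counter-screen. Support comes from one reporter in human cells, and laboratories disagree. Check both mutant and reference in bovine cells at matched expression, using vehicle or 50 nM Torin1 for about 12 hours. The reference must be equally punctate, and strongly so, in both.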